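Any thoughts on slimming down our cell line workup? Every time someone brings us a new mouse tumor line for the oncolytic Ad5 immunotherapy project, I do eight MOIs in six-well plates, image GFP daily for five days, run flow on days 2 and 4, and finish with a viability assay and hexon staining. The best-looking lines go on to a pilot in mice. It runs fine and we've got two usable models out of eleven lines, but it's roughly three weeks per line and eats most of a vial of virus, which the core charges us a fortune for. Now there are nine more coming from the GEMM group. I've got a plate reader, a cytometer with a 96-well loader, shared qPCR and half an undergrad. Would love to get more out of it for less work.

I'd screen all nine together in 96-well plates and let E1A decide which to keep, provided your virus has it intact. Infection in mouse cells can stall after early gene expression, so a line with no GFP, hexon or killing may still raise MHC class I and CD80 and respond in mice. Some of your nine rejects may be usable.

Each well has about a thirtieth of the area of a six-well, so you'll use far less virus. Seed 5,000 to 10,000 cells per well and run mock plus three MOIs, say 10, 100 and 1,000, in triplicate. Include your two usable lines, a reject or two and A549 as a permissive control.

Harvest one plate at 24 to 48 hours for E1A RT-qPCR, with immediately washed and no-reverse-transcriptase controls, or blot larger wells. Drop a line for failed entry only if E1A is undetectable at the top dose while A549 works. If a reject is positive, retest the others.

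Read a second plate on the loader at day 2 for GFP, viability, MHC class I, CD80 and PD-L1, comparing all live cells with mock without gating on GFP. An interferon gamma well cheaply flags defective antigen presentation. Read a third with resazurin or an ATP assay at day 5, seeded lighter so the mocks don't overgrow. Drop daily imaging, day 4 flow and routine hexon staining.

Save the detailed workup for the best two or three, and keep the mouse pilot, since E1A doesn't guarantee a response. Studies of oncolysis, spread or a payload still need lines that support them. To check replication, wash and freeze wells at 4 hours, harvest matching wells with their medium at 72 hours, and compare genome copies in one batched qPCR run. Titer lysates on 293 cells to confirm infectious progeny.

Ask the GEMM group now about strain background, mycoplasma status and growth in immunocompetent hosts. A mixed-background line that gets rejected may not be worth screening at all. The undergrad can expand and bank lines as they arrive, and if growth rates differ too much, run two batches with the same controls. Make single-use virus aliquots at the first thaw. Once the cells are growing, expect about two weeks for the whole set.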